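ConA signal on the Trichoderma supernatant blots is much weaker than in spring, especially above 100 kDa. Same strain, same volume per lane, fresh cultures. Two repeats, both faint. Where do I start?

Start with a total protein stain of the membrane and a Coomassie stain of the gel after transfer. Losing signal mainly above 100 kDa makes poor transfer my first suspect. Include a spring supernatant if you have one, and about 1 µg of yeast invertase as a large ConA-positive control.

- If large proteins and markers remain in the gel, make fresh transfer buffer with 10% methanol and 0.02 to 0.05% SDS. Wet transfer to PVDF overnight at about 30 V in the cold.
- If transfer is good but invertase is faint, suspect the ConA or detection reagents. Use fresh lectin in TBS with 1 mM each of calcium and manganese chloride, and avoid milk, whose glycoproteins compete. A dot blot checks this quickly.
- If the control is fine but your lanes have little large protein, suspect lower secretion or proteolysis, since equal volume doesn't mean equal protein. Compare biomass, final pH and carbon source with spring, harvest earlier, and add PMSF and pepstatin.
- If the protein is there and only the new samples bind poorly, the glycans may have been trimmed by secreted glycosidases. Compare early and late harvests, with and without PNGase F.

Freeze aliquots of your next good supernatant as a reference for future blots.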